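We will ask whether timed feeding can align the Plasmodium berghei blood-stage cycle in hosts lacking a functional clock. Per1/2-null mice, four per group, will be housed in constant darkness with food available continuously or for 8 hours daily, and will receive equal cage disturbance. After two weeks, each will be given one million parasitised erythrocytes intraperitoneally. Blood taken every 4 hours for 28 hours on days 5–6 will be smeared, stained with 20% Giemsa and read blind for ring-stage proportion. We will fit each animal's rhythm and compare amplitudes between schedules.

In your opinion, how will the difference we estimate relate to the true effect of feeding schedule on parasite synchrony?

If this experiment gave a misleading answer despite equal disturbance and blind reading, the likeliest source would be the conversion of smears into amplitudes, which neither control examines.

One candidate is the use of proportions. Ring proportion depends on the other stages, and mature P. berghei schizonts largely sequester, so the denominator omits part of the cycle. However, synchrony is itself a property of the stage distribution. Hiding it would require the other circulating stages to rise and fall in step with rings, whereas a synchronous cohort makes them peak at different times. Sequestration changes the waveform and scale in both groups, but would need to follow feeding strongly, and independently of development, to create a false rhythm. That is unlikely. Absolute densities would add parasite growth and anaemia to the signal.

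A second candidate is the fit. Eight samples cover little more than one cycle, and fitted amplitude cannot be negative, so even an asynchronous infection returns a positive value. With 100 parasites scored per smear, counting noise alone would give roughly three percentage points. This compresses a small difference, but could not conceal entrainment that moved ring proportion by tens of points.

Finally, illness by days 5–6 may reduce food intake. This would matter if it erased the contrast between schedules, but restricted mice still fast for 16 hours daily, and the parasites will already have passed through several cycles under that regime.

The estimated difference should therefore be a fair measure of the effect of feeding on circulating-stage synchrony, with slight shrinkage towards zero for weak effects. Since P. berghei is normally rather asynchronous, low amplitudes in both groups are the likeliest outcome. That would argue against strong entrainment while leaving subtle effects open. Real alignment should appear as larger amplitudes in restricted mice, with peaks at a consistent time relative to feeding.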